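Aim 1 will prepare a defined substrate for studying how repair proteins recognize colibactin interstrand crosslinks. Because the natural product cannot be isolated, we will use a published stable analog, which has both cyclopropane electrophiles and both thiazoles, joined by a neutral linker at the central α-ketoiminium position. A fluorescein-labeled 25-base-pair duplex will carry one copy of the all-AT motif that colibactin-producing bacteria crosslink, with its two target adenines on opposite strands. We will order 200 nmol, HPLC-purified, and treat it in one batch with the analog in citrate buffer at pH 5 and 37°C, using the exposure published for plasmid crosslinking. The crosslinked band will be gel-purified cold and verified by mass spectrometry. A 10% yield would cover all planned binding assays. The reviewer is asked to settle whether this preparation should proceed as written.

The acidic buffer is my first worry, since it can depurinate DNA, but loss from an unmodified 25-mer should be slight over hours at pH 5. The duplex should stay paired given adequate salt and ordinary flanks, and a terminal fluorescein is unlikely to disturb an internal site. Alkylated adenines are labile, but cold purification already addresses that.

The yield is harder to defend. We need 20 nmol of recovered product, and the exposure comes from a plasmid, where one crosslink anywhere holds the whole molecule together. Assuming a 4,000 base pair plasmid, an average of one crosslink per molecule would look like efficient crosslinking, yet it corresponds to only about 0.6% per 25 base pairs. Unless the plasmid was heavily overtreated, reaching 10% requires the analog to favor our motif strongly.

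Can I count on that preference? The motif was defined with the bacterial product, which carries a central positive charge. The analog keeps the electrophiles and thiazoles, so it can crosslink DNA, but it lacks that charge. A narrow AT-rich minor groove has a particularly negative electrostatic potential, so the iminium may be what draws colibactin there and positions it between the two adenines. Acid may activate the electrophiles, but it would not replace that contact. I therefore see a substantial risk of getting mostly unreacted duplex, monoadducts or crosslinks elsewhere. Intact mass would not distinguish positional isomers, and it would come only after the whole batch was spent.

I am confident that the yield is unsupported, though I cannot say the reaction will fail. The preparation should not proceed as written. I would first titrate the analog against a few nanomoles of this duplex, measuring recovered crosslink, and map the linked adenines by cleavage at the adducts. The 200 nmol order should wait until that pilot gives about 10% at the intended site.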